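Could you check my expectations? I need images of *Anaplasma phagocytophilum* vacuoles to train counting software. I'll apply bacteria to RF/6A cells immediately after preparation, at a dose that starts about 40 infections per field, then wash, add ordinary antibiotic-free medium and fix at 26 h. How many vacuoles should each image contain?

Loss of infectivity on the bench would be most people's concern, but you are using the bacteria at once. What catches my eye is the assumption that whatever forms early will still be there at the end. Living systems often clear what they first accumulate. When fat export is blocked in the larval fly gut, droplets build up within hours but are largely gone a day later, possibly because uptake fails too.

Your vacuoles are similarly temporary, so expect something nearer ten than 40, and a training set that misrepresents primary infections.

In these cells, vacuoles begin expelling their bacteria at about 18 h, and small secondary ones arise nearby. To keep the original set, add chloramphenicol to 105 µM at 16 h and leave it on until you fix at 24–26 h. You should then see roughly the intended number, full and close to the nucleus.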